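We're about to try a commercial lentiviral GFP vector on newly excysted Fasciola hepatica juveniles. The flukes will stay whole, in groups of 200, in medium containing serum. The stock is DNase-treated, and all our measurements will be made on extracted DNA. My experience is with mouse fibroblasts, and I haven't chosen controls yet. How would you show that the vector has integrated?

Autofluorescence often worries people using GFP in worms, but it cannot affect your DNA measurements.

The important change from fibroblasts is that the target cells now belong to an animal with its own surface and excretory system. Any control that works by chemically interrupting a process acquires an extra requirement there, since the chemical must accumulate in the right place. Otherwise the process continues and the control appears to disprove it.

In fibroblasts you would block transduction with an antiretroviral. In flukes, an ineffective block could make you dismiss real provirus as contamination. My reason for caution is that intact schistosome larvae can give about the same signal with or without these drugs, including ones needing no metabolic activation, while sequencing supports integration. The cause may be exclusion or export, and I can't say that Fasciola behaves likewise.

I would therefore disable the vector before it meets the animal. Compare active stock with an equal dose kept at 65°C for two hours, measuring early and late cDNA at 24–48 hours. Heating should bring both near background. That alone won't exclude unintegrated DNA, so sequence junctions, demanding the vector end plus at least 30 uniquely placed fluke bases at mapping quality 30. Report separately those where the long terminal repeat's last CA meets host sequence.

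To learn whether Fasciola responds to inhibitors, add an exploratory nevirapine group and check the same stocks in your fibroblasts. Rest the integration claim on the heated control and the junctions.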